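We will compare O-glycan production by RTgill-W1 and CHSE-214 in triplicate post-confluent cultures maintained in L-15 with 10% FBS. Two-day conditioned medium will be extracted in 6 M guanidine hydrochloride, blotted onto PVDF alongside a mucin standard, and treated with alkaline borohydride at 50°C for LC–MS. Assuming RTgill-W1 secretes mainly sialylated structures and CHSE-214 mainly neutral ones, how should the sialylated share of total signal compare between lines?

Alkaline borohydride releases O-glycans from whatever glycoproteins are bound to the PVDF, regardless of their origin. Guanidine extraction and blotting do not separate fish proteins from bovine ones, and because the sample is the conditioned medium itself, all of its serum enters the preparation. At 10% FBS, that is roughly 3–4 mg of protein per mL, including on the order of 1–2 mg of fetuin, whose O-glycans are mainly mono- and disialylated core 1, with some sialylated core 2. Two days of secretion by a monolayer will probably add only micrograms to tens of micrograms of glycoprotein per mL. Even allowing for the dense glycosylation of mucins, bovine glycans should dominate, and serum proteins will also compete for the membrane's binding capacity.

Both lines should therefore give a high and similar sialylated share, even if their own secretions differ exactly as assumed. CHSE-214 may show a slight excess of neutral structures, but its total profile will still look mainly sialylated. Agreement among triplicates will not help, since all contain the same serum, and the mucin standard only confirms that release and detection worked. Similar profiles could not be taken as evidence that the lines glycosylate alike.

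To make the comparison readable, we will wash the monolayers thoroughly and collect in serum-free L-15, checking viability at the end. Cell-free flasks given the same serum exposure, washes and collection will reveal residual carry-over, and unconditioned complete medium will identify the bovine peaks. Subtracting a 10% serum blank alone would be unreliable, because the background is so large and fish cells can make the same core 1 structures. Only once the cellular signal clearly exceeds the blanks will we compare sialylated shares, and RTgill-W1 should then come out higher than CHSE-214.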